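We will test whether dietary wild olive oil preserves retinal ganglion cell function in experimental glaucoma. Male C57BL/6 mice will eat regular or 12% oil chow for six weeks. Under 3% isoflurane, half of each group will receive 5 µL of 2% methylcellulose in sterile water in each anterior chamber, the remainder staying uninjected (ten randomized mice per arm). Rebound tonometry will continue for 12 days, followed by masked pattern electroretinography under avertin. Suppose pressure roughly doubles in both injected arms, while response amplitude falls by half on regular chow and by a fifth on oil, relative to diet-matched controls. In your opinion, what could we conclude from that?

Let's follow the signal from screen to electrode. The pattern first crosses the cornea and anterior chamber, where scattered light means lost contrast. Our 5 µL is roughly a whole chamber volume, and it is hypotonic, so corneal swelling could reduce the response without any ganglion cell injury. However, methylcellulose is transparent, the osmotic imbalance should dissipate long before day 12, and both diets receive the same injection. To explain responses of 50% versus 80%, assuming amplitude roughly tracks contrast, regular chow eyes would need nearly 40% less retinal contrast than oil eyes. That would require substantial, diet-specific clouding at matched pressures. Some shared haze is likelier, and we can look at the corneas and lenses when recording.

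Next the signal passes through photoreceptors and bipolar cells to the ganglion cells. Could it be lost upstream? Doubling pressure gives us roughly 25 to 30 mmHg, well below what causes widespread retinal ischaemia, so ganglion cells remain the likeliest site of dysfunction. The injection spike may contribute, but both arms experience it.

Finally, the current reaches our electrode in an anaesthetized mouse. Extra body fat could alter avertin depth and hence amplitude, but dividing by diet-matched controls largely removes that effect. Any remainder is unlikely to create a 30-point gap.

We can therefore conclude that the oil diet partly preserves ganglion cell function in this short-term ocular hypertension model, reducing the amplitude loss by about 60% without lowering measured pressure. That supports pressure-independent functional protection in male mice fed the oil before injury. Showing that more cells survive would take cell counts, and showing that wild olive oil outperforms other fats would take a fat-matched diet.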